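Dear student,

A failed rescue can persuade you that a bacterial small RNA doesn't pair with its messenger. You mutate the RNA, make the matching change in the target, and control isn't restored. But if those bases pair at two sites, you have broken two contacts and mended only one.

Consider also Zymomonas bacteria lacking ATP synthase's catalytic portion. They seem an ideal blank for measuring that enzyme's output after an acid pulse. For unexplained reasons, however, their other ATP production is poor too, so subtracting them can overstate the output. Both mutants have lost more than their designers allowed for.

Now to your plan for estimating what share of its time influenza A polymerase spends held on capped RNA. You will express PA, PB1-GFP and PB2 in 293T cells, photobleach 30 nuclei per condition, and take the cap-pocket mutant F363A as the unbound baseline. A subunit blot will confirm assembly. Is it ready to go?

Your baseline, like the bacterial blank, is assumed to differ in a single respect. And like the small RNA, it has a second broken contact. F363A trimers form normally but keep less than a fifth of their association with host RNA polymerase II (Pol II). They move roughly four times faster, probably in part because of this. While the RNA test misses a real interaction, your calculation would exaggerate one, counting other delays as time on caps.

You have no matching repair to make, so look for a cleaner baseline. Recover each complex through PB1, blot for endogenous serine-5-phosphorylated Pol II, and normalise to the complex recovered. Try F404A, which preserves Pol II binding and moves like wild type. Before taking that to mean little time on caps, though, establish that your construct neither binds caps nor supports cap-dependent transcription, since in some hands F404A retains full reporter activity.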